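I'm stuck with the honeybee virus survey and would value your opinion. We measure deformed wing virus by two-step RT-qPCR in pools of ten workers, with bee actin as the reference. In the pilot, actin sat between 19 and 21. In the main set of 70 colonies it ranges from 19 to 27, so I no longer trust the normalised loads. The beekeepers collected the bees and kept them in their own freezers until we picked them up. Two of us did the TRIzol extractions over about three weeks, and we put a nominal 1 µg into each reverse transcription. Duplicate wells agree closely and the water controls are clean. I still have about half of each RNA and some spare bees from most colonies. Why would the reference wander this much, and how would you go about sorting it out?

My best bet is RNA degradation in the beekeepers' freezers, since delayed freezing and thaw cycles can easily cost several cycles. Next come TRIzol carryover inhibiting reverse transcription, and inaccurate input, because phenol inflates absorbance readings.

First plot actin against beekeeper, operator and extraction date. Then take six good and six poor RNAs, check integrity, quantify by fluorescence, and reverse transcribe them neat and diluted tenfold. A shift well below 3.3 cycles indicates inhibition, so column purify or reprecipitate. If input was low, repeat with corrected amounts. Insect 28S splits on heating, so one ribosomal band is normal.

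If the RNA is degraded, re-extract spare bees. Should those fail too, resample onto dry ice or report detection only. Add a second reference, such as RPS5, before trusting the loads.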